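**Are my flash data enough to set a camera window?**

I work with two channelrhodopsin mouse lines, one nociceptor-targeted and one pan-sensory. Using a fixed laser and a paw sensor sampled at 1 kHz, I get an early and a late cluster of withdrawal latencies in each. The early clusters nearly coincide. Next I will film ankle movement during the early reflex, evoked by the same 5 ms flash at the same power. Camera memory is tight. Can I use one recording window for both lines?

Yes, you can set it from the data you have.

Matching flash latencies would be weak grounds for saying that the lines process sensory input alike. Sudden light makes afferents fire together, which can conceal differences that emerge during a slow ramp. But your camera will only ever see responses to the 5 ms flash you have already tested. That synchronized volley is the event you want, and it provides the sharp time zero needed for millisecond timing.

Split the latency histogram at its trough, which is often near 75 ms, although you should use your own. Inspect the early responses mouse by mouse so that pooling does not hide a slower animal. Start recording shortly before light onset, and stop after the latest early response, allowing time for the movement itself and a margin.

Also calculate the proportion of early responses in each line, since one may need more trials to yield enough clips. Trigger the camera and laser from the same clock, check that the first few clips contain the whole movement, and carry on.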